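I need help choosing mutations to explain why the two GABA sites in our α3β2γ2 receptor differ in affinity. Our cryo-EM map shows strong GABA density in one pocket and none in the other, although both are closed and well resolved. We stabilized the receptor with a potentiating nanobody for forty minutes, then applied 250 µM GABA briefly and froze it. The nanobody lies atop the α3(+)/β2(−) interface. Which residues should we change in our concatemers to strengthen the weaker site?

A quick list of mutations would treat the vacancy as low affinity, when it may reflect your mixing order. Your potentiator could have closed that pocket before GABA arrived, without touching the pocket itself. You might spend months explaining an affinity difference that the map never established.

First, trace the β2 subunit under the nanobody across to its loop C, even if the contact is tiny. If that loop covers the vacant site, the pattern fits exclusion.

Next, repeat the preparation at the same concentrations, letting GABA bind before you add nanobody. Refine without symmetry and judge both pockets at a threshold where the uncontacted site's GABA is strong, confirming comparable side-chain detail.

If both now fill, drop the vacancy as your reason for mutagenesis. If the same site stays blank, examine competition, negative cooperativity and local map quality, and measure GABA binding with and without nanobody before choosing residues.

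This explanation rests on little structural evidence and no measured entry rates, so let the new sample decide before you order constructs.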